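An enzymologist would expect a radical to absorb light equally well with or without a partner protein nearby. However, binding can dim a flavin radical, possibly by shielding it. A fit using the separate proteins' spectra then reports too little radical, even when the partner increases the yield.

Geneticists dating a species' spread often fit a model allowing one expansion. If the DNA differences show two peaks, the date follows whichever dominates, and the fit can still pass. Each analysis locks in an untested premise, whose error emerges in the estimate.

Exercise.

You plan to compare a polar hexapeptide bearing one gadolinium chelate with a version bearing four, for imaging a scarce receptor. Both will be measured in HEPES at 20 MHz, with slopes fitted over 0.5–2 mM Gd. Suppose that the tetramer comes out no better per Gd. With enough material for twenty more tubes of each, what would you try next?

Solution. Constant relaxivity is the locked premise, corresponding to the unchanging spectrum or the lone expansion. The slope inherits its error. Even a short hydrophilic monomer can double its r1 between about 0.02 and 2 mM, probably through self-association. Your monomer may therefore be flattered, and you could abandon a tetramer that wins when dilute. Flexible linkers could also explain the tie, so test before redesigning.

The test needs no second instrument. Prepare eight concentrations of each probe from 0.02 to 2.5 mM Gd, using spare tubes to replicate the weakest samples and the blank. Calculate r1 = [1/T1 − 1/T1(buffer)]/c for each. Give a probe one relaxivity only if its values are constant. Otherwise compare the dilute plateaus, multiplying the tetramer's by four for performance per molecule.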